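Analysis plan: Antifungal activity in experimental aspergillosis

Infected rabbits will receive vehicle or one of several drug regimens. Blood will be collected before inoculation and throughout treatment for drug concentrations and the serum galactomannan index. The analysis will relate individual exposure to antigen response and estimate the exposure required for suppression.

Allocation and inoculation will wait until baseline indices have been read. Some uninfected rabbits remain strongly positive and would mimic nonresponders. Subtraction cannot reliably recover their responses, and late exclusion shrinks groups.

We will assay before catheter surgery and again within a day before inoculation, using a prespecified, locally checked cutoff starting from 0.5. Rabbits confirmed positive on fresh serum will be replaced. Enrolling N requires screening about N/(1 − p). Because the failure fraction p is poorly known, our first batch will estimate it. Only post-inoculation samples may await batch analysis.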